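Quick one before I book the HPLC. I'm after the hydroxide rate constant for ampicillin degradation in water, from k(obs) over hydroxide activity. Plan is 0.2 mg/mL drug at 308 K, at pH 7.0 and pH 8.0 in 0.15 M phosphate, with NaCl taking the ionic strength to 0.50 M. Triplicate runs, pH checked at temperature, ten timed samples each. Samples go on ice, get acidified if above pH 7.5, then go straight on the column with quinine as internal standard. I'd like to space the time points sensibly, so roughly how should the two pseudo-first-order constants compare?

Ampicillin's beta-lactam ring is opened by hydroxide, but buffer species catalyse the reaction too, so k(obs) is the sum of water, hydroxide and phosphate terms. Hydroxide alone would give about a tenfold rise from pH 7 to 8. However, it is only about 0.2 to 2 micromolar here, while catalytically active HPO4²⁻ is at least 0.1 M. At that excess, phosphate should carry most of the rate, and its dianion fraction only rises from roughly 70% to 95%.

So expect the pH 8 constant to be only around 1.5 to 2 times the pH 7 one, as a rough estimate. Dividing k(obs) by hydroxide activity would overestimate the hydroxide constant and give two values that disagree severalfold.

Start with similar sampling schedules, using a pilot to cover two or three half-lives. At each pH, run several phosphate concentrations, say 0.02, 0.05, 0.10 and 0.15 M, at ionic strength 0.50 M, sampling the dilute ones for longer. Extrapolate to zero buffer, then take the slope of those intercepts against hydroxide activity. Adding a series near pH 9, also extrapolated, will define that slope much better.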